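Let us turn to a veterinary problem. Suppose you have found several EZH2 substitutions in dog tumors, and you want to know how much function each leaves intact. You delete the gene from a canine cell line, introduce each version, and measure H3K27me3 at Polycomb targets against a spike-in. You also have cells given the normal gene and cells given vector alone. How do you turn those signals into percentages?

You need one more culture, rescued with catalytically dead EZH2. Subtract its signal from both mutant and wild type, divide the first difference by the second, and multiply by a hundred. Why bother? When EZH2 disappears, its relative EZH1 can accumulate, and restoring EZH2 brings it down whether or not that EZH2 works. Vector-only cells thus seem to get help that normally expressed, normally assembled mutants never receive, so subtracting them shortchanges those mutants. This rests on correlation in one human line, so compare both baselines in your dog cells.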